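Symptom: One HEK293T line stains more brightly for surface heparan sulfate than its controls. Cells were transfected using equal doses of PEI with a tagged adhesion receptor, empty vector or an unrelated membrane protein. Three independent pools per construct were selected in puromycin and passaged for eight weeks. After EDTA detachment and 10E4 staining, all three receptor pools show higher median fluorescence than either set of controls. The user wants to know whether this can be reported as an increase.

Likely explanation: The receptor raises resting surface heparan sulfate staining.

This pattern can mislead when cells are stained shortly after transient PEI transfection. PEI draws heparan sulfate proteoglycans into the cell, and a protein that slows the loss looks brighter than depleted controls. These pools, however, have been growing for eight weeks since they met PEI. They have divided and replaced their surface proteoglycans many times, so no reagent-induced loss remains to be counteracted. The ordinary comparison with control pools is valid, and a second delivery reagent is unnecessary.

Action:

1. Seed all pools at the same density in the same medium, and harvest them together at similar confluence.
2. Continue to detach with EDTA, because trypsin cleaves proteoglycan core proteins.
3. Stain equal cell numbers on ice with the same concentration of 10E4. Include a viability dye and an IgM isotype control for each pool.
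4. Confirm that the receptor and the control protein reach the surface, using antibodies against them or their extracellular tags.
5. Acquire all samples with the same settings, gate on live single cells, and subtract each pool's background median from its 10E4 median.
6. Divide each receptor pool's value by that of the empty-vector pool made alongside it. Do the same for the unrelated protein.
7. Average the log ratios, calculate a confidence interval, and convert back to fold changes. Count independently derived pools as replicates, averaging any repeat stains within each pool first. Compare receptor with unrelated protein in the same way.

If the receptor pools reliably exceed both controls, report that stable expression increases surface heparan sulfate as detected by 10E4. The antibody's binding depends on sulfation, and staining does not reveal mechanism, so claims about synthesis or trafficking need their own measurements.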